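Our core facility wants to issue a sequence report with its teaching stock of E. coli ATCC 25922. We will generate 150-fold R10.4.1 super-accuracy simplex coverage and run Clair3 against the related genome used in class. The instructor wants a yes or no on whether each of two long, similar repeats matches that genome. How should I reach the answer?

Base each answer on reads you can assign to that copy. Clair3, like most callers, misses genuine SNPs in this strain's long, variant-dense repeat pair despite deep coverage, so its silence cannot justify a yes.

Select primary alignments running well into unique neighbouring sequence and tally their bases. Answer yes only when plenty cover every position and agree with the reference as uniformly as reads in single-copy regions. If you find alternative alleles, mixtures or too few reads, run Medaka with the basecaller-matched model, which recovers this pair's missed SNPs. Put "unresolved" on the report until that copy is settled.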